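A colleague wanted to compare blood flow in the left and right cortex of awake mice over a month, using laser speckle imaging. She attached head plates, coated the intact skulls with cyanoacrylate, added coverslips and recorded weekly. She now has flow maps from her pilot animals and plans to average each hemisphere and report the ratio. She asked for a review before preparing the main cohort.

Those ratios could report flaws in the glue as lopsided perfusion. Cyanoacrylate, like methacrylate cement, hardens by itself and tends to lock in bubbles and drying marks. These look black in maps of 1/K², where K is local standard deviation divided by mean intensity, and so drag down that side's average. She should locate them under magnification, then exclude both the affected pixels and their mirror partners.

For the main cohort, I recommend Norland Optical Adhesive 61 (NOA61), which remains correctable until exposed to ultraviolet light. Once the plate glue has dried, she should place a little centrally, lower the coverslip and fill from the edges. The decisive step is removing every bubble under the microscope. Only then should she shield the eyes and cure until solid.

The bone needs no chemical preparation. EDTA offers no measurable gain in vessel visibility, and skulls cleared with urea and detergent usually cloud within weeks.

Experience with NOA61 differs among laboratories, so she should track the obscured fraction of her first few windows weekly before committing the rest.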